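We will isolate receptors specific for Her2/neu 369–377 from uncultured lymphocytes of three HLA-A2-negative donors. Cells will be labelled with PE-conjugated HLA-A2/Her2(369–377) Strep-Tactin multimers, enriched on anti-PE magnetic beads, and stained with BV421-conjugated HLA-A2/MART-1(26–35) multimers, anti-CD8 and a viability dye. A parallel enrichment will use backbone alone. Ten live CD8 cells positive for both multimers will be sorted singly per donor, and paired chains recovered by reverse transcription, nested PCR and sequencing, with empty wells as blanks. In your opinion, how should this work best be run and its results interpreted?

The first question is what the sort gate selects. HLA-A2-negative donors have not been tolerised to HLA-A2, so their repertoires contain both peptide-selective alloreactive cells and cells that bind HLA-A2 with many different peptides. The Her2 and MART-1 peptides are unrelated, and a receptor specific for the first should not bind a multimer carrying the second. Double positivity therefore selects for broad HLA-A2 recognition or reagent binding, while excluding the wanted cells. This affects the defining step of the isolation, so it would dominate the outcome.

Nonspecific binding is also a serious concern, because genuine targets are rare enough for sticky cells and backbone binders to rival them after enrichment. The viability dye and backbone control help to assess this background. However, the backbone lacks HLA-A2 and cannot reveal peptide-independent recognition of it. Empty wells only test for contamination. Both controls could look clean while the sorted cells yield perfectly good sequences of the wrong specificity.

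As written, the experiment will most likely recover cross-reactive HLA-A2 receptors and background cells, with few if any Her2-specific receptors. The MART-1 multimer should instead be used for exclusion, sorting live, single CD8 cells that are Her2-PE positive and MART-1-BV421 negative. If dual staining is wanted, the same Her2 multimer should be used in two colours, with MART-1 in a third as the exclusion channel. Cells should stay cold and free of biotin to preserve the reversible multimers, and more than ten should be sorted per donor where numbers allow. Recovered pairs remain candidates until they are expressed and shown to respond to Her2-pulsed T2 cells, but not to unpulsed or irrelevant-peptide controls. Recognition of naturally processed antigen then requires testing on HLA-A2-positive cells with and without Her2.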